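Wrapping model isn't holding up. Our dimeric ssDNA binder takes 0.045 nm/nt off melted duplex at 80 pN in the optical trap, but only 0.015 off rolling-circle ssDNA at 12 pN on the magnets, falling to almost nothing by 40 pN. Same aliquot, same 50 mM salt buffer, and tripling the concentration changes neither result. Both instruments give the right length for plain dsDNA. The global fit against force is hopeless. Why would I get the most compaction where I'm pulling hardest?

Probably because the melted duplex has a second strand and the rolling-circle product doesn't. A dimer could bridge the two, so I suspect you're fitting two different processes. Tying a slack, peeled strand to the taut one would make them share the load, and going from 80 to 40 pN per strand shortens ssDNA by roughly 0.05 nm/nt, close to your value. Wrapping may still explain the magnet data, so fit those separately.

The quickest test is to put true ssDNA in the trap, using either the rolling-circle product or a duplex attached by both ends of one strand, with the other melted off and flushed away. Measure at 12, 40 and 80 pN. If the shortening at 80 pN disappears, it needs the second strand.

In that case, the other candidate is that the protein promotes reannealing, since restoring about a fifth of the molecule to B-form length would give the same signal. That should show as a raised overstretching transition, whereas bridging should give a stiffer ssDNA-like curve, perhaps with rips. A dimerisation mutant would help confirm bridging.

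If lone ssDNA still shortens at 80 pN, compare the instruments at matched force and check how you count rolling-circle nucleotides, which your dsDNA controls don't test.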